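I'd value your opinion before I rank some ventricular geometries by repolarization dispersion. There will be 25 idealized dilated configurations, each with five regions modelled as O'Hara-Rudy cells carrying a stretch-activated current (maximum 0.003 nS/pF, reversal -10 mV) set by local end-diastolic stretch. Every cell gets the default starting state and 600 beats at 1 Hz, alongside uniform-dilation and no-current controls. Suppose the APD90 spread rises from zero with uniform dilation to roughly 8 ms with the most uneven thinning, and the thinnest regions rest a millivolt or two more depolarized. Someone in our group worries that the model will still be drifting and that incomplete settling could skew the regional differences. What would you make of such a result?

Your colleague is right that O'Hara-Rudy cells settle slowly, mainly through intracellular sodium and potassium. But every cell starts from the same state and runs for the same time, so shared drift largely subtracts out of the spread. What remains is the slow adjustment that depends on each region's stretch current. After ten simulated minutes, much of that should be over, and I'd roughly expect a residual of a millisecond or less. It should also vary smoothly with conductance, so it would tend to rescale the spreads while preserving their order. To explain your result, the residual differences would have to approach 8 ms.

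The voltage shift is sensible too. At rest, the maximum conductance carries about 0.23 pA/pF inward, which against the inward rectifier should give a depolarization on the order of a millivolt. The zero with uniform dilation is expected by construction, since identical cells get identical inputs.

I'd take the result at face value: in this model, uneven stretch produces a modest dispersion of intrinsic APD90, and you can rank the geometries by it. Treat sub-millisecond gaps as ties. Running the least and most stretched cells on to 2,000 beats would cheaply answer your colleague, and I'd expect the same conclusion.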